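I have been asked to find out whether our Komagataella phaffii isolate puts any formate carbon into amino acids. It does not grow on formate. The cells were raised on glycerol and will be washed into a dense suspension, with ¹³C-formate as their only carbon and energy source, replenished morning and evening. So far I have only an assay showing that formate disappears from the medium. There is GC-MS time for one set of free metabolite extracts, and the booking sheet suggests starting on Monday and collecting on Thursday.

I should collect on Tuesday, at about 24 hours, while formate is still being consumed. Formate supplies so little energy that the cells probably starve despite feeding, and unlabelled biomass carbon then dilutes the free pools. By Thursday most could have lost label, although methionine may hold up, and I might miss real assimilation.

I'll assay formate at every feed and harvest sooner if consumption per cell per hour drops sharply. Unlabelled-formate cultures will give my baseline. The timing rests on thin evidence, so I'll freeze a Thursday extract to check it when the instrument is free.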